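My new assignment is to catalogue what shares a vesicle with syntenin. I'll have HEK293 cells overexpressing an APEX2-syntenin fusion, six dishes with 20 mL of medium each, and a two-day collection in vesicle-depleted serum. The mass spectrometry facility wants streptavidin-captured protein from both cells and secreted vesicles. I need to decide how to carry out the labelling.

One reaction for both samples is tempting, since the reagents cross membranes. But my two targets are in very different states, one packed together and one adrift in 120 mL. Being reachable doesn't guarantee being labelled. A thinly distributed target can give no detectable product, probably because it is so dilute, or perhaps because its surroundings exhaust the reactants.

The vesicles are the ones adrift. I'd get a convincing cell dataset and might take a nearly empty vesicle list to mean that syntenin has few companions.

So I won't label in conditioned medium, which can leave vesicles blank even with the fusion inside. I'll draw it off and do the cells by themselves. After clearing spins at 300 × g and 2,000 × g, I'll ultrafilter to about 12 mL and bring the vesicles down with polymer. The intact pellet gets 500 µM biotin-phenol for half an hour and 1 mM H2O2 for a minute, followed by quenching washes and lysis. Before submitting anything, I want to see 25 µg of it give a streptavidin smear well above a no-peroxide pellet.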